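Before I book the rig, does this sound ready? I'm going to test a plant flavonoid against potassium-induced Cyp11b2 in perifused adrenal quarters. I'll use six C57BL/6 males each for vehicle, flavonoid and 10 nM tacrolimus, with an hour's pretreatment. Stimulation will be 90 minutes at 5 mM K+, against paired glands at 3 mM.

Every arm, including your reference inhibitor, relies on the stimulus working in the animals you picked. A control that switches a response off tells you nothing where it never switches on, and responsiveness in the body doesn't guarantee it in a chamber.

With males, expect all three arms near 1.0-fold. Tacrolimus would seem to have worked, while the flavonoid would seem no better than vehicle, and neither would have been tested. The male evidence is slim, and the cause hasn't been identified.

Change the order to eight-week-old females, because their fragments roughly double Cyp11b2 mRNA with this step. Give them potassium-deficient food overnight, which is standard for the assay though not proven necessary. Book a vehicle-only session first, and go on to the three arms once you see induction of about one cycle.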